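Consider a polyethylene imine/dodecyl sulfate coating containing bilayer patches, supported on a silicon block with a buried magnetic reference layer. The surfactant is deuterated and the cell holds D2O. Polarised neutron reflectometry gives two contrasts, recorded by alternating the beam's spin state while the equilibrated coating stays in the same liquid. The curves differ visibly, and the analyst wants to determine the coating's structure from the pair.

Fit both curves with one set of coating thicknesses and volume fractions, including a single patch coverage. Separate coverages deserve testing when contrasts use different isotopic compositions, since deuteration may change how polymer and surfactant assemble. Here both curves come from one coating in one liquid, and flipping the neutron spin cannot rearrange it. Let the reference layer's magnetic scattering length density add to its nuclear value for one spin state and subtract for the other. Then refine jointly and report the shared structure with its uncertainties.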